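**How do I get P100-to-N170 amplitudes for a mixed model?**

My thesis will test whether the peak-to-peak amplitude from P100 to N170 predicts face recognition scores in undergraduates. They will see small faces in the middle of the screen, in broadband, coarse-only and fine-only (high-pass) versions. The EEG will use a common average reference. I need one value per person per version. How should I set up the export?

Secure the P100 before subtracting anything. Fine-only faces like yours can turn that deflection negative at O1, O2 and Oz, which would corrupt your difference. Use PO7 and PO8 throughout, and verify a positive peak for each version separately, as an all-version average can mask the flip.

Findings vary across labs, even on the direction of latency and amplitude differences, so let your own traces set one P100 window that captures every version, past 140 ms if required. Then export P100 minus N170 at those sites, only for versions with a real positive peak.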